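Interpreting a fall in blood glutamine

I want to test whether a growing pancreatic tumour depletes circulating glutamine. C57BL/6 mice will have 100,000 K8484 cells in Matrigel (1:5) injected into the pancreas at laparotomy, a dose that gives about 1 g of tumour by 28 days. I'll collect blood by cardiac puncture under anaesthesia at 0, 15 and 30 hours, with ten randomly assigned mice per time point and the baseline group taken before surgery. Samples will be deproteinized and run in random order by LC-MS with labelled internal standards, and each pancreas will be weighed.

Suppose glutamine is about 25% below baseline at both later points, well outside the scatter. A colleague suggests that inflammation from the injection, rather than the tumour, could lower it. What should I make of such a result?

The obvious reading is that the tumour is consuming glutamine faster than the mouse replaces it. Randomization and internal standards give you good reason to believe that the fall itself is real.

The timing undermines that reading, however. The tumour reaches 1 g at 28 days, but you are sampling at 15 and 30 hours. Your 100,000 cells weigh roughly 0.1 to 0.2 mg and will have doubled once or twice at most. As a rough estimate, they might consume tens of nanomoles of glutamine per hour, whereas a mouse turns over tens of micromoles per hour. That is about a thousandfold gap, and pancreas weights this early will reflect oedema and Matrigel rather than tumour.

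Your colleague's explanation fits this timescale well. Laparotomy and pancreatic injury provoke inflammation and a stress response that increase glutamine use by the liver and immune cells, and mice also eat less after surgery. Because your baseline animals have no operation, all of these effects are confounded with receiving cells.

The fall is therefore most likely a response to the procedure, although this design cannot separate inflammation from its other effects. To test depletion, compare tumour-bearing mice with mice given cell-free Matrigel at laparotomy, sampling both at about 14, 21 and 28 days, at the same time of day and with food intake recorded. The early 25% drop is not evidence that the tumour depletes glutamine.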